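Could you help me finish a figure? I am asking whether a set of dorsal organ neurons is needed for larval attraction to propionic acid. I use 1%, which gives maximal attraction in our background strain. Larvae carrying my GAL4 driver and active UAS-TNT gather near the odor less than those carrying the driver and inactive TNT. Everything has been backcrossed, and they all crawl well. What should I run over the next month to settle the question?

First cross active TNT to your background strain, and find a dose at which those driverless larvae are normally attracted. This strain can apparently lower attraction by itself, even at a dose that saturates wild type. Inactive TNT cannot mimic a leak of active protein, backcrossing keeps the insertion, and good crawling does not prove good smelling. The cause is unproven and the evidence limited, so test your own stocks.

Pilot several concentrations with active alone, inactive alone, and driver with inactive, including 5% as a candidate. Commit to the lowest that attracts all three strongly and similarly.

Next, run them alongside the silenced larvae, with about 20 plates of 50 per genotype. Score each plate as (odor − solvent)/(odor + solvent), and fit a driver-by-TNT-form ANOVA. Silenced larvae must fall below both driver with inactive and active alone in post-hoc tests. Report the active-minus-inactive difference with the driver, less that difference without it, with a confidence interval.

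Finally, check that an unrelated driver with active TNT preserves attraction, and try a receptor mutant if available. A result at 5% will not establish a requirement at 1%, where other pathways may contribute.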